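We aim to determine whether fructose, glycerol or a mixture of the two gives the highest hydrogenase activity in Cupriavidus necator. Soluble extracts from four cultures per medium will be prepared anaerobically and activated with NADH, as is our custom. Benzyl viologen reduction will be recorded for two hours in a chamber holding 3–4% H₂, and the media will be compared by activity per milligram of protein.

The extracts will enter a long assay at low hydrogen with all their small molecules still present. In similar extracts of Synechocystis PCC6803, net dye reduction stops after roughly half an hour despite anoxic handling. There, desalting into anoxic buffer and adding 2.5 mM reduced glutathione (GSH) about doubles the maximal rate and maintains the reaction beyond two hours. That benefit remains unproven in Cupriavidus, as does any edge over NADH, so a preliminary run will fix our procedure.

1. We will desalt half of one extract into anoxic buffer. Because this dilutes it about fivefold, both halves will then be adjusted to the same protein concentration.

2. Each half will be assayed with and without 2.5 mM GSH. The stock will be fresh, since the oxidized form depresses the Synechocystis reaction. A fifth portion will receive our normal NADH activation.

3. All five will be followed for 200 minutes in the buffer, dye concentration, temperature and atmosphere intended for the main study.

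4. A thiol-only blank will run alongside them. Each condition will also have a matched hydrogen-free blank, sealed under nitrogen, whose signal will be subtracted. Otherwise, reduction driven by NADH could be credited to hydrogen.

5. We will record the lag, the maximal corrected slope and the duration of net reduction. A flat trace will not be taken as proof of inactive enzyme, because extracts can reoxidize the dye.

6. Any sample that contacts air will be prepared again as a precaution. In Synechocystis extract, seconds of exposure cost about 90% of the initial rate, and GSH gives only gradual, incomplete recovery.

We will keep NADH activation if it equals or exceeds the alternatives. Failing that, we will adopt desalting plus GSH if the pair is best, or a single step if it performs as well, and apply that one procedure to all twelve cultures.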